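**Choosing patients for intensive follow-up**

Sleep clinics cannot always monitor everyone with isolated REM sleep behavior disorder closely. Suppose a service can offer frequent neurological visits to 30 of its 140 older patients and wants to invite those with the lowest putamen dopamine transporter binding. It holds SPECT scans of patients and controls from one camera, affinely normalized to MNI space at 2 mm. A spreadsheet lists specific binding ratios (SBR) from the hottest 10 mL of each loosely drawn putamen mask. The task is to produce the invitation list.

The ratios must be made comparable across head sizes before they are ranked. A cranium 20% smaller than another holds a striatum only about 9% smaller, because striatal volume goes roughly as intracranial volume^0.4. Once both crania are stretched to one template, the smaller person has the larger striatum, and a set 10 mL takes in less of its dim edge. Sorting the spreadsheet would tend to pass over small-headed patients with early loss and give their places to large-headed ones.

Begin by expressing each affine matrix A as a mapping from native to template millimeters, inverting it if necessary and removing voxel dimensions. Calculate DET = |det(A[:3,:3])|. Values should cluster around 1.4 and span about 0.9 to 2.0, with the smallest heads at the top.

The decisive step is to sample **N = round(1250 × DET^0.6)** of the hottest voxels on each side. At a DET of 2.0 this is 1,895 voxels, and the masks must be considerably bigger than any count used. Divide the mean of the selected voxels by reference uptake, subtract one, and retain each person's lower SBR.

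Treat the controls identically and recalculate the normal limits, as healthy values will fall by roughly a tenth. Regress their SBR on DET under both schemes. Successful correction leaves a weaker positive relationship and a narrower control distribution, more distinct from clearly reduced scans. A service with a large control set from its own camera can instead adjust the original values to SBR − μ × (DET − mean DET), taking both the slope μ and the mean from those controls.

Finally, sort the corrected values and invite the lowest 30. Review the images of those near the boundary, since the exponent describes the whole striatum and may leave some putamen bias. Support for the correction across cameras and reference regions is limited, which makes the check in local controls important.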